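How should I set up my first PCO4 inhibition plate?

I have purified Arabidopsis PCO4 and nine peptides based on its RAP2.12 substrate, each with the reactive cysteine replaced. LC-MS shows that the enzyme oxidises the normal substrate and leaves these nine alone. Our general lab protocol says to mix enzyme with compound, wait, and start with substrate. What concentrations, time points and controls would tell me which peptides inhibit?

The most important change is to let the enzyme meet candidate and substrate at the same moment. PCO4 left with an unreactive mimic can become several times faster, enough for an inhibitor to score as an activator. Giving the vehicle control an equal wait does not help, since that enzyme never sees a mimic.

1. At pH 8, make an enzyme mix of 0.2 µM PCO4, 40 µM Fe(II) and 2 mM ascorbate. Make a substrate mix of 40 µM substrate and 10 mM TCEP.
2. For the screen itself, include 400 µM candidate in the substrate mix.
3. In separate preincubation wells, include it in the enzyme mix instead. Give both layouts vehicle and unrelated-peptide controls.
4. Keep the mixes apart for six minutes at 25 °C, then combine equal volumes. Don't premix enzyme and substrate anaerobically, as that can also raise the rate.
5. Quench aliquots in formic acid at 0, 0.5, 1, 1.5, 2 and 5 minutes. Fit each condition's own linear stretch, because faster wells exhaust substrate earlier.
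6. Within each layout, calculate R = candidate rate / vehicle rate.

A hit is a peptide whose simultaneous-addition R lies below one by more than your controls scatter. Confirm it by dose-response without changing the order. A value near one does not rule out binding, since some enhancement may remain.

If preincubation increases R, suspect priming, and if it decreases R, suspect slow inhibition. Any boost should be judged against the unrelated peptide, which can lift rates modestly itself. Compare absolute rates with freshly diluted enzyme too, in case the peptide merely preserves activity during the wait.

The likely cause is a more active conformation that outlasts the mimic's binding, but that is unproven. The evidence covers only PCO4 and mimics of one substrate, mostly at tenfold excess, so let your two layouts show how your peptides behave.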